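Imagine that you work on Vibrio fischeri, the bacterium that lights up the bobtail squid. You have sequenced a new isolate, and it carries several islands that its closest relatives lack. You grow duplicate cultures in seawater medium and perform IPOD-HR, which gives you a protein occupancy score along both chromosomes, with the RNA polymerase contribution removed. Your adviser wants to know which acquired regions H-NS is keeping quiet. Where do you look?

Most of you would look at the peaks. But the score measures how much DNA you recovered at a phenol-chloroform interphase, and some protein-coated DNA is depleted there. In Vibrio cholerae, the long valleys are AT-rich, often foreign, and overlap H-NS binding. The plateaus are silent too, but they are GC-richer and lean toward metabolic genes. Collect only those, and you get a believable list that may omit much of what your adviser wants.

So run your domain caller, turn the track upside down by multiplying by minus one, recalculate the thresholds, and run it again. Keep both lists.

Now, could you have dug a valley yourself? Yes, by subtracting polymerase at a busy gene. Go back to interphase versus input, and insist that the valley is already there. It must also be quiet, well mapped and present in both cultures.

Then ask which list is richer in AT and mobile elements. I would bet on the valleys. However, the cholera assignment rests largely on ChIP-seq from a different strain, so test yours by ChIP or deletion.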